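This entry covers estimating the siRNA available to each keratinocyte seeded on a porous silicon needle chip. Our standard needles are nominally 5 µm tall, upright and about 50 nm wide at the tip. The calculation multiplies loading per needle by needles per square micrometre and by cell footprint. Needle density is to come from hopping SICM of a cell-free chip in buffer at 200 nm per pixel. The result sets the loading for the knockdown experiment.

1. **Tilt the pipette and the hopping axis to about 33° above the chip.** This matters most. Scanned vertically at 200 nm per pixel, bare needles like ours can leave no trace, so you cannot count on finding one broad spot per needle. An undercount would lower the estimated dose and lead you to overload the next chip.

2. **Set hops above H/sin θ.** The tip withdraws on a slant and must travel further to clear the same height. For 5 µm needles, plan on more than 9.2 µm.

3. **Allow for shadows of H/tan θ.** Ours will be nearly 8 µm long and may cover neighbouring lower shafts. Only the near faces are imaged, so count tips instead of bases and scan well beyond the counting area.

4. **Correct the slope, then rotate.** Unprocessed needles look like steps and are easily misread. Do not calculate needle volume or loading from these images, as their dimensional accuracy is not yet known. Use a separate loading assay.

5. **Test any vertical protocol before using it.** Vertical scans are quieter, but that helps only if they record the needles. On a spare cell-free patch of known height, run the proposed settings, ideally with pixels at or below 25 nm and the least current drop that gives a stable setpoint. Compare the patch with untouched neighbours using a tilted pipette or electron microscopy. Full recorded height and no damage qualify those settings alone. Any other outcome means returning to step 1.

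6. **Follow up blank vertical fields with a tilted scan of a fresh patch.** A blank does not establish a failed chip, and fresh ground excludes any damage from the first scan.

7. **Calculate the dose.** Divide the tip count by the substrate area, then multiply by footprint and loading per needle. Set the knockdown loading from this figure, using only counts from tilted scans or settings that passed step 5.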